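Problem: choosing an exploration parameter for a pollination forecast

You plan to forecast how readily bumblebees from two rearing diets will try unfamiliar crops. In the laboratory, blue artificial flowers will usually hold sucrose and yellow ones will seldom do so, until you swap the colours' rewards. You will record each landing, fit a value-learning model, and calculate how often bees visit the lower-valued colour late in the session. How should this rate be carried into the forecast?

Establish what the rate reflects before using it. When yellow's fitted value overtakes blue's, all blue landings become "exploration", so a bee that keeps to its familiar colour could enter your forecast as the keenest to try new crops. In a basal ganglia model, greater reliance on habit inflates the score even dozens of choices after a swap, so take the following precautions.

1. Compare diets during stable performance before the swap and late after it. Read the pattern provisionally, as this diagnostic awaits validation. Matching increases suggest general randomness, whereas later runs on blue alone leave habit or slow relearning possible.

2. For that second pattern, first try adding a slowly updating trace of past choices to the model. Compare fits in which diet changes the trace's weight, the sensitivity to value or the learning rate.

3. Generate artificial bees that differ in just one of these respects, and process their landings exactly like the real ones.

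Unless the procedure tells those bees apart, label the measurement a "lower-value choice rate", list its possible sources, and run the forecast under each interpretation.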